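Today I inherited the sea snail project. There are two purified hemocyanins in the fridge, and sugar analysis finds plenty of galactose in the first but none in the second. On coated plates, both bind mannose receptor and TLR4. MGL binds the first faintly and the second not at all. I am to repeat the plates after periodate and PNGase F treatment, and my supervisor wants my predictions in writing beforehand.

My impulse is to write "lower" everywhere, but that assumes oxidation destroys every sugar. It needs vicinal diols, so 3-substituted galactose or GalNAc will come through intact. I need a prediction for each pairing.

Mannose receptor and TLR4 already find their ligands, presumably on exposed sugars. I predict losses with either treatment.

MGL on the first protein is different, because the sugar is there and binding is poor. Damage to the outer residues could uncover surviving inner ones. I predict a clear increase after periodate and little change after PNGase F. The second protein has no evident ligand to uncover, so I expect it to stay negative.

Uncovering is only a hypothesis, and harsher oxidation might tip the balance toward loss. I will run several doses beside native and mock-treated samples, and probe the coated proteins with labeled lectins to see what remains.

To trust an increase, I need it to survive aldehyde reduction, yield to EDTA and competing sugar, and be absent with unrelated Fc-tagged receptors. My report will call both treatments partial.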